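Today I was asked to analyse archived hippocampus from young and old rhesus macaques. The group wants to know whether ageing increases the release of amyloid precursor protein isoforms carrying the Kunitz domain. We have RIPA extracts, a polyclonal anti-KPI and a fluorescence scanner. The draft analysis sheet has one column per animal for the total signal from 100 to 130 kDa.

That single total worries me. Human cortex can give an additional KPI-reactive band at roughly 100 kDa, unrecognised by sAPPα or sAPPβ antibodies and possibly representing immature APP or APLP2. If monkeys have it, an age-related change there could pass for altered release. The human evidence is slim, though, and the band may be absent here, so I must assign these bands afresh.

First I'll confirm that our cleavage-specific antibodies recognise macaque protein. Then I'll overlay anti-KPI and anti-sAPPα on spare extract, running anti-sAPPβ in neighbouring lanes. Only the KPI signal matching the upper sAPPα band goes into my measurement, normalised for loading. Any unmatched lower band gets a separate column.

RIPA creates another difficulty. It dissolves membranes, so intact APP remains however hard we spin, and it migrates too close to the shed forms to distinguish by size. My KPI value will be a pool of both. Before telling anyone that older animals release more, I need to see an increase in the upper band with a cleavage-specific antibody.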